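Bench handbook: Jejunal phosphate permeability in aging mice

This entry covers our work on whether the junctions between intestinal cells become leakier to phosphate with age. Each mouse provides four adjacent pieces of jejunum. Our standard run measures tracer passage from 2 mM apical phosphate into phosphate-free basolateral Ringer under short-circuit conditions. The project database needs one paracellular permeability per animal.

1. Run two pieces as usual to obtain Jab. This includes transcellular absorption, because sparse, saturated carriers can still outpace diffusion at 2 mM.
2. Give the other two 2 mM labeled phosphate basolaterally and none apically to obtain Jba. Passive movement should match in both directions at zero voltage.
3. Compare the directions. Any excess, Jab − Jba, estimates active absorption.
4. Record Jba divided by donor concentration, because using Jab inflates permeability by Jab/Jba.
5. Flag damaged mounts, since edge leaks, like cellular secretion, raise this estimate.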